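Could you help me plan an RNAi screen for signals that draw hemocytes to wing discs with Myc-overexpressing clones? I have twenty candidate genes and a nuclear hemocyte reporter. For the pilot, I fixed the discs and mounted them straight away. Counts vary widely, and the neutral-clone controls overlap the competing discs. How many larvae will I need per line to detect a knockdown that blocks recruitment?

Most people would put the pilot variance into a power calculation. However, unwashed discs carry an erratic load of loosely stuck hemocytes, so you would probably be sizing the screen around background. Establish the difference you hope to block first.

1. Fix neutral and competing discs in 4% paraformaldehyde for 30 minutes at room temperature.
2. Mount some of each after zero through five 10-minute washes in PBS with 0.1% Tween-20, rotating gently.
3. Plot the counts and choose the point where controls are consistently low but competing discs still hold cells, probably three or four washes. Controls should lose more, because unequal retention is your signal.
4. Lock that protocol, run a fresh pilot, and calculate sample size from its wash-resistant counts.
5. Include neutral discs and competing discs with control RNAi in every batch. Rough washing can strip everything and make any line look like a hit.

This separation has not appeared in every lab, so confirm it on your own curve before setting up twenty crosses.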